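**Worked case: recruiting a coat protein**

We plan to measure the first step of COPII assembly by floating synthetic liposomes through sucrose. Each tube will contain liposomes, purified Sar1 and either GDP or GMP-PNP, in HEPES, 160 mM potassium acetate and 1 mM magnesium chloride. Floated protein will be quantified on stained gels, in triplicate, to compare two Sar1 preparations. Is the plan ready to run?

A single salt vastly outnumbers the reactants, which is how weak side interactions become important. In COPII work, acetate is a recognised suspect. It binds the arginines of the Sec24 B site, where it probably competes with the carboxylates of export signals and 4-phenylbutyrate, reducing cargo capture and understating inhibition. Experiments on that site therefore use chloride.

Such competition needs a B site to act on. These tubes contain only one protein, Sar1, and synthetic liposomes bring no Sec24 with them. There is no cargo capture to weaken.

The plan is ready. Keep the acetate buffer for both incubation and flotation, and leave the protein stocks as they are. Load equal amounts of each preparation, and compare the Sar1 floated with GMP-PNP after subtracting its GDP background.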